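Sucrose gradients are meant to reveal which molecules travel together. However, a small RNA loosely bound to ribosomes can drop off during lysis and spinning, and appear free beside excellent ribosome peaks. Even mild fixation can miss the association, while stronger crosslinking retains more. Fixation sufficient for sturdy structures may leave delicate contacts unprotected.

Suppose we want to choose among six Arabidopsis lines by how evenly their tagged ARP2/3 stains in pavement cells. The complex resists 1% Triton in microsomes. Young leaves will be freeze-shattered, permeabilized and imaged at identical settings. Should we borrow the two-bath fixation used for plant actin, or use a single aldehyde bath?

Either way, an association has to outlast a disruptive treatment. ARP2/3 is as exposed during permeabilization as the RNA is during separation, and losing it could make us discard good lines.

Choose two baths, with the crosslinker MBS in both. Resistance in microsomes does not prevent extraction from aldehyde-fixed cells. Whereas the RNA needs more formaldehyde, the remedy known here uses a different chemistry, linking amines to thiols.

1. Prepare 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9, with 0.05% Triton.
2. Pre-fix for 20 minutes in this buffer with freshly diluted 400 µM MBS.
3. Fix for an hour in the same buffer with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde.
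4. Wash twice, freeze-shatter, and permeabilize for an hour in PBS with 0.1% Triton.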